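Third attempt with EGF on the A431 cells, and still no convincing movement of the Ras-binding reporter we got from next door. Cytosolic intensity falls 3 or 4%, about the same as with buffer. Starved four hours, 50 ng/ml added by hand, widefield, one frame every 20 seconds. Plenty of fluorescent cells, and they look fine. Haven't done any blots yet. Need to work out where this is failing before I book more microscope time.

I'd suspect the readout first. Endogenous Ras often recruits very little of a single Raf RBD, and widefield blur hides small changes. Do the blot before booking anything: starve as usual, give EGF for 0, 2, 5 and 10 minutes, and probe for phospho-EGFR, phospho-ERK and total ERK, comparing your EGF with a fresh aliquot.

- If both rise, focus on the reporter and imaging. Sequence the plasmid and ask next door whether they coexpress Ras, as many such reporters need it. Cotransfect HRas G12V as a positive control, which should give obvious membrane recruitment. If that works, use wild-type HRas for the EGF experiment. If it fails, switch reporter, for example to a Raf1 RBD-CRD construct.
- If only fresh EGF works, replace your stock and freeze single-use aliquots with 0.1% BSA. If neither works, check the blot and thaw new cells.
- If phospho-ERK starts high, starve overnight and change the medium an hour or two beforehand, since A431 cells have abundant EGFR and make their own ligands.

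Next session, use a confocal at 37°C and pick the dimmest usable cells, because excess reporter swamps the recruited fraction. Record two minutes of baseline, then add an equal volume of warm 2x EGF so it mixes quickly, and follow for ten minutes. Your dose and frame rate are fine.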